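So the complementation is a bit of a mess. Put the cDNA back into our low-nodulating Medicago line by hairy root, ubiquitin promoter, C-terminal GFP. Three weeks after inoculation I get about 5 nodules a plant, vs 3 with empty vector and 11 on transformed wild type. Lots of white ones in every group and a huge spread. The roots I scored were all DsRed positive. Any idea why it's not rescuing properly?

I'd suspect the assay first: with many white nodules even on wild type and that spread, 5 versus 3 could hide partial rescue. If you're using Sm1021, switch to the more effective WSM419 or WSM1022. Keep nitrate below 0.5 mM, trim off DsRed-negative roots before inoculating, and count pink and white separately at four weeks on 20 or more plants per group.

Next likeliest are GFP interfering with the protein and unsuitable ubiquitin-driven expression. In the same run, compare untagged cDNA with an untagged genomic copy under 2 to 3 kb of native promoter. DsRed only confirms transformation, so check your current roots for intact fusion by anti-GFP blot.

If wild type improves but neither construct rescues, check cosegregation and whether the allele is dominant.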